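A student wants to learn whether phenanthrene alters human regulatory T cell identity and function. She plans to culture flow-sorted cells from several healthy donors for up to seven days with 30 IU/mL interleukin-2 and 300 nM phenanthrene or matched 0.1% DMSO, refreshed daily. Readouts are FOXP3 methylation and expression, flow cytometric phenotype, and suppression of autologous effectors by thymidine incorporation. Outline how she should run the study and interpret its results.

Regulatory identity rests on stable FOXP3 expression, supported by demethylation of the gene's Treg-specific demethylated region (TSDR), while function means suppressing other T cells. A convincing change should connect these readouts within each donor.

She should sort CD4+ CD25-high CD127-low cells, record purity, and split each donor's cells between phenanthrene and vehicle, with identical daily feeding. Sampling at baseline and on days 1, 3 and 7, she should measure TSDR methylation, FOXP3 RNA and protein, CD25, CTLA-4, CD127 and effector cytokines after brief restimulation. Donors are the replicates, and paired comparisons also accommodate the higher baseline methylation that X inactivation produces in females.

The main interpretive question is whether cells changed or the population's composition did. Over a week, regulatory cells given modest IL-2 without receptor stimulation may die in substantial numbers, enriching conventional contaminants. This needs to be large to mislead: 3% contaminants reach 20% without dividing only if nearly 90% of the regulatory cells disappear. Absolute live counts at each harvest and a division-tracking dye will show whether death or outgrowth could account for the shift.

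For suppression, she should wash the cells to remove phenanthrene, then add equal live numbers to stimulated autologous effectors at several ratios. Effector-only and regulatory-only wells are needed because thymidine reports all dividing cells, including any former regulatory cells that now proliferate.

If phenanthrene increases TSDR methylation, lowers FOXP3, promotes effector features and weakens suppression relative to vehicle, without enough death or outgrowth to explain it, she can conclude that it destabilises regulatory identity and function in culture. Weaker suppression with unchanged FOXP3 and methylation indicates functional impairment alone, while no differences, with narrow confidence intervals, indicate little effect at this dose and duration.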